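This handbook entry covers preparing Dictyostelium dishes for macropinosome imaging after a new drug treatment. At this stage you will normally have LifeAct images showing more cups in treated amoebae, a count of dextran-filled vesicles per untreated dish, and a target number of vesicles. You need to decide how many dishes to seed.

Most people would first divide the dish count by the fold increase in cups. However, stalled cups accumulate without making vesicles.

1. Divide your target by vesicles per untreated dish, and seed that many per condition. Extra cups need not mean extra uptake: in intact Hydra, 50 µM gadolinium chloride increases cups without detectably increasing filled vesicles, although the evidence is limited.
2. Pulse both groups with dextran, wash, and count vesicles in three or more independent preparations, because retained cargo reports engulfment.
3. Seed fewer dishes only if that count rises, since your drug may or may not increase both.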